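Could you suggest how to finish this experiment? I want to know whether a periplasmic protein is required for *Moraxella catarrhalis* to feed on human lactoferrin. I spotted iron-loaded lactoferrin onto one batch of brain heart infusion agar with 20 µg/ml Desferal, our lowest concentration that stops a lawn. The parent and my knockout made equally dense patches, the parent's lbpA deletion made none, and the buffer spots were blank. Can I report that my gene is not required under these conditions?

Most people would take the matching patches at face value and quantify them, and here that is right. Such a reading misleads when chelation is mild enough for cells without the receptor to grow at the spot, as can happen with transferrin. Your lbpA deletion lacks the lactoferrin receptor and failed on the same agar, so the growth is receptor-dependent.

Keep your conditions and strains. Suspend each patch in 1 ml of buffered saline, read OD600 for five or six replicates, and report the gene as dispensable under these conditions.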